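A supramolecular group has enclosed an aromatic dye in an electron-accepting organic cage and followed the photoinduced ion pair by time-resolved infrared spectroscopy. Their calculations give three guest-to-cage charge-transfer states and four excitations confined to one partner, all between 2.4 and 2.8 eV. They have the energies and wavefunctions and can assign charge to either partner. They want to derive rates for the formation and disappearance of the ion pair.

Seven excited states share a window of only 0.4 eV, so each calculated state can blend several local and charge-transfer configurations. Finding couplings means undoing that blending.

Let Δq represent donor charge minus acceptor charge. Ideally, localized states are its eigenvectors, with eigenvalues of 0 when neutral and ±2 after transfer. The calculation instead returns energy eigenvectors, in which Δq has off-diagonal elements.

If only two states mix, one rotation restores localization, with tan 2θ = 2Δq₁₂/(Δq₁₁ − Δq₂₂). Rotating their energies gives |V| = |ΔE sin 2θ|/2, or

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²].

This two-state fragment charge difference formula attributes all of Δq₁₂ to that pair. Any contribution from other states is therefore multiplied by ΔE, which is largest for recombination. That probably explains why recombination couplings can be 30 to 100 times too large, even for fairly pure states, while separation couplings shift only about threefold or less, up or down.

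The remedy is to rotate all the states together. Using an optimally tuned range-separated functional, form Δq over the ground state and all low excitations, including bright ones. Find the matrix U that diagonalizes it, and group its columns by eigenvalues near 0 or ±2. With E as the diagonal energy matrix, form H = UᵀEU. Charge cannot distinguish states within a group, so rediagonalize H inside each block. The remaining elements between blocks are the couplings. Enlarge the set until they stabilize, watching recombination most closely.

For localized, weakly coupled states, convert every coupling to a Marcus–Levich–Jortner rate, taking driving forces from relaxed geometries with state-specific solvation. Add internal conversion to complete the kinetic model.

Published experience is mixed, so test the effect in this cage by calculating the couplings both ways. The infrared kinetics provide a further, indirect check, since rates also depend sharply on driving force and reorganization energy.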